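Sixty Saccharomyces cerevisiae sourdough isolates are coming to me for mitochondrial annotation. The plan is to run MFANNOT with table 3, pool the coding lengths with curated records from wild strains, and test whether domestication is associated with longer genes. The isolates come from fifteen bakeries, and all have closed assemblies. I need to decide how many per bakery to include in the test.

Before counting replicates, I notice that my two groups get their boundaries by different routes, and that mine depend on an option selected for decoding. If that option also widens the set of permitted starts, every sample processed with it shares a bias. Replication will only make the bias look more convincing.

With table 3, MFANNOT accepts AUA as a start, though it is not an established initiator in these mitochondria. Upstream AT-rich DNA supplies many candidates, so the sourdough genes will tend to be too long beside records curated to AUG. I could get a significant domestication effect from annotation alone.

I'll treat the bakery as the sampling unit, but no number of isolates per bakery will repair misplaced 5′ ends. First I'll define all sixty sets of coordinates with `-g 4`, then join the exons and translate them separately with table 3. I'll hold the wild records to the same standard, and pool the lengths only once core genes in both groups begin at AUG and their N-termini have been checked in alignments.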